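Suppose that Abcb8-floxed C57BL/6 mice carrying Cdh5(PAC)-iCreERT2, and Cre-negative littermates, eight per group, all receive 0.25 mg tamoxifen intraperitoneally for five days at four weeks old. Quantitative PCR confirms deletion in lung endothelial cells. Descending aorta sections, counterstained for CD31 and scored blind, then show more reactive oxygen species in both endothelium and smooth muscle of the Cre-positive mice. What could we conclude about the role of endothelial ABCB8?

Inducible endothelial deletion is widely used in small vessels, such as those of the retina, and is conveniently verified in lung. It relies on the driver being restricted to endothelium, on recombination reaching the vessel studied, and on Cre itself being reasonably harmless. The question is whether the juvenile aorta meets those conditions.

Specificity matters most, because deletion in smooth muscle would explain the medial signal directly. That would require recombination in a substantial share of medial cells. Some aortic smooth muscle shares embryonic ancestry with endothelium, which can matter for constitutive drivers, but this Cre is activated at four weeks, when Cdh5 expression in the wall is essentially endothelial. Rare stray recombination would not raise the signal across the media. Conversely, the driver works in arterial endothelium, so lung is a reasonable proxy. Incomplete aortic deletion at this modest dose would weaken the difference, and could not create it.

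Activated CreERT2 can also stress cells independently of the floxed gene, which Cre-negative littermates do not control for. That concern is greatest in rapidly proliferating endothelium, such as the neonatal retina. Aortic endothelium at four weeks divides much less, and the dose is low, roughly 15 to 20 mg/kg daily. Toxicity sufficient to raise oxidant levels in two layers is therefore less likely than an effect of losing a mitochondrial transporter involved in iron handling. Tamoxifen-treated Cre-positive mice without floxed alleles would test it formally.

The reasonable conclusion is that endothelial ABCB8 limits reactive oxygen species in the aortic endothelium, and that its loss secondarily raises them in neighbouring smooth muscle. The experiment does not identify what links the layers, whether diffusing peroxide, reduced nitric oxide or another signal, nor does it establish that iron is responsible.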